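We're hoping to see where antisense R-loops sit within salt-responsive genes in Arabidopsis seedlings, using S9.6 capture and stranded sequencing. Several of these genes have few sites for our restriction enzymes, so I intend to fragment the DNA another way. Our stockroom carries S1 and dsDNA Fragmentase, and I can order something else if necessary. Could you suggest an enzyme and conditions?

Order mung bean nuclease. On Arabidopsis DNA it delivers highly strand-specific profiles in close agreement with restriction-based ones, and with sonication the peaks depend far less on where restriction sites lie. Both stockroom enzymes, at the same dose, match those profiles much less well and enrich known peaks more weakly, even though S1 also targets single strands.

Add 5 U of mung bean nuclease per 100 µl and leave the DNA overnight at 37 °C. Then extract with phenol-chloroform, sonicate to approximately 250 bp, and continue to your S9.6 capture.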